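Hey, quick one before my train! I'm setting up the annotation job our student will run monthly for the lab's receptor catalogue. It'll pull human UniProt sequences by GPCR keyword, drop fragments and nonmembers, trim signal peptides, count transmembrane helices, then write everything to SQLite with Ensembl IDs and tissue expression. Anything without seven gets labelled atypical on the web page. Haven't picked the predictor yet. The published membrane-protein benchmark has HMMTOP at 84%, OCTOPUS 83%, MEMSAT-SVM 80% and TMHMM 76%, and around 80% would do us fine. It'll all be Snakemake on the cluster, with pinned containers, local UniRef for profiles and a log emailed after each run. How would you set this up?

Those scores make HMMTOP tempting, but we need to ask whether they apply to your proteins. A general membrane-protein benchmark mixes architectures, potentially including many easy proteins with one or two helices. Your catalogue consists almost entirely of seven-helix receptors, where one missed helix changes the label. GPCR helices contain functional polar residues, and the seventh in particular can be weakly hydrophobic. A predictor could therefore repeat the same mistake across a large family, such as the olfactory receptors. Neither the ranking or the 80% level necessarily carries over. Different labs have had mixed results on this point.

Now consider what atypical would mean. Once we remove fragments and nonmembers, real departures from seven helices should be rare. Even if 84% of counts were right, roughly 800 receptors would produce roughly 130 wrong ones. The public label would then mostly mark prediction failures.

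The other risks seem covered. Signal peptides can masquerade as an extra helix, but you trim them. Profile methods need a database and computing time, both of which you have. Pinned containers limit software drift, and the emailed log should expose failed runs. Snakemake and SQLite suit a job this size.

I would keep that pipeline and make two changes. First, before choosing the predictor, run all four once on trimmed human GPCRs with solved structures, spread across classes and using their native sequences. Pick the one that most often finds seven correctly placed helices, and judge your 80% target on that result. Second, have other counts appear as "predicted count unconfirmed", reserving atypical for cases the student verifies against a structure or family alignment. I am quite sure that choosing from the general benchmark risks misleading labels, but I cannot tell from those scores which predictor will win on GPCRs.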